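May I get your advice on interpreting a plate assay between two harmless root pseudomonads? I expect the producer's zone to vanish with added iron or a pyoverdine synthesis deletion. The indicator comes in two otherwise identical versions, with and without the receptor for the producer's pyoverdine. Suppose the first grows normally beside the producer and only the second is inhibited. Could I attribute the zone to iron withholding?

Yes, you could. Trouble arises when the claim rests solely on a synthesis mutant and added iron, since both disable one pathway and could also remove another antimicrobial that depends on it.

Your indicator pair supplies the missing evidence. Both versions meet the same secretions, and access to pyoverdine-bound iron decides which one grows. Run them side by side on the same batch of low-iron agar, with equal inocula and your usual producer-free controls. With the pattern you describe, go ahead and report inhibition through iron withholding by pyoverdine.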